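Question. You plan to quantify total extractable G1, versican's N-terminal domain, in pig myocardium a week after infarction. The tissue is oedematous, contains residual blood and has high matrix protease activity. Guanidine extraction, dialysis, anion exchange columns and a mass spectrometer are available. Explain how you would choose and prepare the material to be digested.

Model answer. The target may exist both as part of a large molecule and as a loose piece. Any preparation that recovers such forms unequally will misreport their total. Electron microscopy, for example, makes zinc-assembled vimentin look scarce, probably because its large bundles fail to stay on the sample grid.

Anion exchange is the tempting step here, but its high-salt peak selects for glycosaminoglycan chains. G1 severed from these would emerge earlier, so the most remodelled tissue could wrongly appear poorest in G1.

In aneurysmal aorta, that peak gives less G1 signal than the unfractionated extract, despite about threefold enrichment of proteoglycans overall. The balance in myocardium needs testing, so I would measure the total in unfractionated extract and pilot the column alongside it. I would dialyse into 150 mM NaCl at pH 7.5, reserve an aliquot, and keep all fractions from a salt gradient. After identical deglycosylation and trypsin digestion, I would calculate peak-to-extract ratios for each domain at equal loading, and immunoblot the fractions to locate cleaved G1.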